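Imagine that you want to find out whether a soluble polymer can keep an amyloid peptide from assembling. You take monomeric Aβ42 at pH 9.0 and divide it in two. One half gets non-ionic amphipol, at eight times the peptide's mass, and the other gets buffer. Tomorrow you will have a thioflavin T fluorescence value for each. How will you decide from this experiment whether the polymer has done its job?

The usual move is to read low fluorescence as few or no fibrils, and here that would have you calling a fibril-containing sample soluble. With this mixture the dye hardly responds, while the electron microscope shows fibrils looking just as plentiful as in the control.

So look before you conclude. Wait until the control has made fibrils, which means 24 hours for 150 micromolar peptide at 37 degrees. Dilute both samples tenfold. Put five microlitres on a glow-discharged carbon grid for a minute, stain with 0.75 percent uranyl formate for a minute, and go through several fields of each.

Now, you may be tempted to say that the polymer coats the fibrils and shuts out the dye. It might, but that's an untested idea. There could truly be less fibril, because it doesn't take much of the peptide to crowd a grid. To claim partial inhibition, you need to measure aggregated peptide without the dye.

When amphipol is in the tube and the signal is low, make a grid before you write "fibril-free".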